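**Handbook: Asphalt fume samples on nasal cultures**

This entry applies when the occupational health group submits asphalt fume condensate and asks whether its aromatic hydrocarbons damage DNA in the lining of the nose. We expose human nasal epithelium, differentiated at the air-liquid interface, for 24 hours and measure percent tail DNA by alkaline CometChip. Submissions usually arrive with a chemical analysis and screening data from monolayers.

1. Start with basal 0.25 mM hydroxyurea and 2.5 µM cytarabine to trap repair breaks. The standard 1 mM/10 µM raises background in differentiated bronchial cultures, although monolayers tolerate it.
2. Pilot zero, half, one, two and four times the starting pair, because the evidence is limited and comes from bronchial tissue.
3. Include vehicle and about 0.57 µg/cm² apical benzo[a]pyrene at each level, since smaller doses may go undetected.
4. Adopt a nontoxic pair that reveals benzo[a]pyrene without lifting controls above 20–30% tail DNA, leaving room for a condensate response.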